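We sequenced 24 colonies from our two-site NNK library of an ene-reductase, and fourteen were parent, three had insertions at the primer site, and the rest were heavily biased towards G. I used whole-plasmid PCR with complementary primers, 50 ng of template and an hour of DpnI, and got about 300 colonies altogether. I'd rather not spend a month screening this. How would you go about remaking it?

I'd remake it by Golden Gate or Gibson assembly with new primers. Fully complementary primers amplify poorly and encourage insertions, and the low yield lets surviving template dominate.

1. Use back-to-back primers with BsaI tails, checking the plasmid for internal sites. Put nearby codons on one primer, or amplify the segment between distant sites and the backbone separately. Keep degenerate bases out of the annealing region so the parent codon isn't favoured.
2. Order hand-mixed bases, or use the 22-codon trick. NNK is already 50% G at the third position, but excess at the first two suggests synthesis bias.
3. Run 25 cycles with Q5 and 1 ng of template per 50 µL. Digest with fresh DpnI for two to three hours, then gel-purify. The template must come from a dam-positive strain.
4. Assemble, desalt and electroporate, aiming for at least 10,000 colonies. A no-ligase control should give under a few percent as many.
5. Sequence the pooled plasmid and a dozen colonies before screening. Look for balanced mixed peaks at both sites and at most one parent.

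If parent persists, use a template with a stop codon at one target site, so carryover is inactive. For 95% coverage, you'll need about 3,000 clones with NNK, 1,450 with 22 codons or 430 with NDT. If your assay is GC or HPLC, I'd accept NDT's twelve amino acids and screen five plates.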